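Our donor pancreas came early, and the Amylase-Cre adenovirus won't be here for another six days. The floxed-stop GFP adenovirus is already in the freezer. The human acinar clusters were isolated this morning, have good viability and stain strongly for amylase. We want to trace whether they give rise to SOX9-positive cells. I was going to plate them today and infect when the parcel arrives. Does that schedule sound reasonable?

**Best answer:** Growing cells until the virus comes is standard practice, but six days at 37°C will leave yours duct-like, with hardly any amylase promoter activity to drive Cre. Expect only a few percent to label that way.

Refrigerate them now in serum-containing medium, which preserves their acinar state. Then keep them cold for the infection too, because adenovirus can still transduce them at that temperature.

When the parcel arrives, wash twice in PBS and switch to cold, serum-free Advanced RPMI with antibiotics. Give 100 infectious units of each virus per cell and leave overnight at 4°C. Afterwards, wash, plate in medium with 5% fetal bovine serum and warm to 37°C so that expression can begin. Feed every second day and read GFP around day five. A fifth or so is a reasonable expectation.

Don't store beyond ten days, when necrosis sets in. This approach has had little independent testing, so compare warm and cold overnight infection on your stored cells, and include a well with only the reporter.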